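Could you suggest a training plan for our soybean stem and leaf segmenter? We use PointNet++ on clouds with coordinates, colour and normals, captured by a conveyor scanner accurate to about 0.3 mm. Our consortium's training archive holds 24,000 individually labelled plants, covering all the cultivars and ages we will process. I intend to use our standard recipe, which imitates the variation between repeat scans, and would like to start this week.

Your standard recipe is a sensible choice. I would question it if you had only a few dozen labelled plants. A network can then overfit badly, probably by memorising where organs sit, and when colour and normals are available it can pay to jitter coordinates until the organs lose their shapes. You have 24,000 plants spanning the intended population, so the shortage behind that problem is absent.

Split the archive by plant into training, validation and test sets, keeping any repeat scans together. Normalise size and compute normals on the clean clouds. During training, draw a fresh point subsample for each batch, rotate each plant and its normals about the vertical, and add your usual noise of about 0.3 mm, converted to the normalised units.

Follow training and validation loss as you ordinarily would, and report stem F1 separately, since a class average can conceal weak stems. Pick the checkpoint using validation plants and score the test set once. There is no reason to delay for a search over extreme noise levels.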